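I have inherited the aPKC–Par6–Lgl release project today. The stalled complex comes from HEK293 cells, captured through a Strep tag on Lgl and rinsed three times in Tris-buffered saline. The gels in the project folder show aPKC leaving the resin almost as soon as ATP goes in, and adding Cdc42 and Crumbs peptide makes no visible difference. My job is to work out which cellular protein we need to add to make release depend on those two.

Those rinses contained no nucleotide. The stalled kinase probably held ADP, and if that washed out, ATP skips the slow exchange the regulators may control. I should restore ADP before chasing proteins.

I will incubate half the resin with 10 µM ADP and 10 mM MgCl₂, lengthening loading until ATP-only release stops falling, and leave half without ADP. Without rinsing again, I will compare buffer, 100 µM ATP, regulators, and both together at 16 °C for 15 minutes. If loaded complexes need both, our preparation was hiding the regulation.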